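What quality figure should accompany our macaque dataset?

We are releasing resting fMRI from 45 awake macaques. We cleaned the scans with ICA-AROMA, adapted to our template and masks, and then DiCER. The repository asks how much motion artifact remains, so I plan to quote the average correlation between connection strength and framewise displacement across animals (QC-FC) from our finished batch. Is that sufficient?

Process the whole collection about ten times, starting from the ICA, and publish the mean and range. Your finished batch reflects one set of random initializations. Another would remove different components, and DiCER would enlarge the discrepancy by building its regressors from different residuals. Pooling animals cannot be trusted to erase this.

Keep the animals, minimal preprocessing, atlas and DiCER settings unchanged. Give each pass a new, logged seed and an empty output directory, and verify that the components really change. Recompute tissue signals, DiCER, filtering and connectivity within each pass.

For each pass, take both the signed mean and the median absolute QC-FC, since positive and negative edges cancel. List the average, minimum and maximum of each, and identify which pass you are distributing. Don't merge the connectivity matrices beforehand, because that would score a different pipeline. Simply locking the seed only preserves an arbitrary result.

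In human data, the signed mean can wander by roughly a tenth and change sign. That evidence is limited and may not transfer to macaques, so let your own passes establish the size.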